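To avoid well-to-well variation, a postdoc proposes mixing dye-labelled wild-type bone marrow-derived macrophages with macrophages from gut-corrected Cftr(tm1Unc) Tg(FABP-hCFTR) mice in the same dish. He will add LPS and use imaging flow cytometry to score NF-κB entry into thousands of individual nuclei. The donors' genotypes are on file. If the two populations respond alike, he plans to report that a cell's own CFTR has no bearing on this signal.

Marrow-derived macrophages from this strain express human CFTR from the rescue transgene, despite its intestinal promoter. The dye would therefore distinguish two kinds of CFTR-expressing cell. Sharing a dish and scoring thousands of nuclei improves precision, but cannot turn a matching response into evidence that CFTR is unneeded.

He should check each differentiated population before mixing. This takes parallel RT-PCR on DNase-treated RNA, with primers common to mouse and human CFTR, followed by sequencing. A human product from the knockout shows expression if omitting reverse transcriptase gives no band. The genotypes on file cannot provide that information.

The larger change is to try a Cftr-null, F508del or G551D line, confirmed to have no gut correction, as the partner population. NF-κB may still behave normally, but the transgene could no longer be the explanation. Early deaths from bowel obstruction are common in complete knockouts, which argues for a modest start. I recommend keeping the mixed-dish design and piloting it with the new donors.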